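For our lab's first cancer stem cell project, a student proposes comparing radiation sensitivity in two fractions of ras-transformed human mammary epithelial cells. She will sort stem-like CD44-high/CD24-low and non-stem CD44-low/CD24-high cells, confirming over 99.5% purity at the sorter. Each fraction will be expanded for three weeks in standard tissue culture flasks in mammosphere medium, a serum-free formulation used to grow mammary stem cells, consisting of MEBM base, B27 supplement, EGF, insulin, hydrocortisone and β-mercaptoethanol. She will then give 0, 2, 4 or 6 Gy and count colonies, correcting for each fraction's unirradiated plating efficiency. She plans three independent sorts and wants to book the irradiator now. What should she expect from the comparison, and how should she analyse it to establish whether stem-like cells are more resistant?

What she will write down is a surviving fraction beside the label "stem-like". For that label to hold, a sorted cell's descendants must still be stem-like when the dose arrives, and the survivors must then form countable colonies. Could the number move without any difference in resistance?

Unequal colony formation could do it, but she corrects for each fraction's plating efficiency. The β-mercaptoethanol and B27 antioxidants might blunt radiation damage, but both arms receive them, so that mainly limits how far the result generalises.

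The label troubles me more. Purity is measured on day zero and sensitivity on day twenty-one, perhaps fifteen doublings later. I know, as a property of transformed mammary epithelial cells, that these states can interconvert, and that non-stem cells can generate CD44-high cells. Even without switching, a 0.5% contaminant gaining six extra doublings becomes about a quarter of the flask.

Would the medium hold them in place? Its name suggests so, but mammosphere culture enriches for stem-like cells largely by denying attachment. She is using standard flasks, where cells can attach, spread and differentiate, and nothing in that recipe guarantees otherwise. So the stem-like fraction could lose its character while the other gains it. I cannot say how quickly this happens in her line, but three independent sorts could reproduce the same drift, giving convincingly overlapping curves from two similar mixtures.

I would therefore expect any true difference to be diminished, possibly to nothing, and no analysis of the colony counts could separate that from equal sensitivity. The risk seems substantial enough to change the schedule before booking.

She should expand first, then sort, plate and irradiate after the same overnight recovery, checking CD44/CD24 on parallel wells at irradiation. Switching during later colony growth matters much less, because her question concerns the state at exposure. She can then fit linear-quadratic survival curves and test the fraction-by-dose interaction, with each sort as a paired replicate. I would call stem-like cells more resistant only if they consistently survive better in fractions still distinct when irradiated.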